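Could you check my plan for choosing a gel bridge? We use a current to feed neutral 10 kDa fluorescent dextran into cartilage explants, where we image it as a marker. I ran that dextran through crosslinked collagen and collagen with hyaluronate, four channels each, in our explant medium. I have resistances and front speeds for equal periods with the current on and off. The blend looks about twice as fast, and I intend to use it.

Your plan is sound. Comparisons like this become unreliable when one molecule stands in for another of a different size. A plain gel may slow larger molecules while an anionic blend favours them, so a small probe can misjudge the advantage for a large cargo severalfold. You measured the very dextran you will deliver, in the medium you will use, so there is nothing to extrapolate and no need for a size series.

Finish the ordinary calculation. For each channel, multiply current by resistance and divide by length to get the field. Subtract the unpowered front speed from the powered speed, and divide by that field to get apparent mobility. Use each channel's own resistance, since equal currents can produce unequal fields. Average the four values for each gel and report the ratio with its uncertainty. If the blend still leads, use it.

Label the result as applying to 10 kDa dextran in explant medium. Findings on size effects vary between labs, so check directly if you ever change markers.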